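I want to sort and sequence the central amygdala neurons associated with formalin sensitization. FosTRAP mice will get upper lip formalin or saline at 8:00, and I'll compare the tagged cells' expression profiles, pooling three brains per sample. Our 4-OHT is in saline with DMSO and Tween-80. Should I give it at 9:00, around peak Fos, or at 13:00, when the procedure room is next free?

Start by asking what your reference treatment does unaided. If it provokes some of the same response as the real treatment, the two will look more alike than they should. People studying RNA splicing run into this when a supposedly neutral sequence suppresses a splice site, making true suppressors appear inactive.

A saline injection involves restraint and a needle, both of which activate the central amygdala. At 9:00, the resulting CreER is likely to be available, so both of your samples would include procedure-responsive cells. The sorter can't distinguish them, and you could overlook markers of the formalin population because they were diluted.

Take 13:00, since contrast over saline matters more than peak Fos. Saline still adds labeling after a two-hour wait, but adds little after five, when formalin-driven activity continues. You may miss neurons active only in acute pain, which is acceptable for a study of sensitization. The timing rests on small experiments, so before sequencing, give 50 mg/kg at five hours and count sections. Saline mice should resemble mice given 4-OHT alone, with formalin mice clearly above both.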